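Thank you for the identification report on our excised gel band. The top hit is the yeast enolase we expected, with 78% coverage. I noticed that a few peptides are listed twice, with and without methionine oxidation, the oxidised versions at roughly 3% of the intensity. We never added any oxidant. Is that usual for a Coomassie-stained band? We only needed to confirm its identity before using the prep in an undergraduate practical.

Yes, that is entirely usual, and 3% is a low level. Methionine oxidises readily in air during electrophoresis, staining and digestion, and even in the electrospray source, so no added oxidant is needed. Database searches routinely allow for this, which is why the same peptide appears twice, 16 Da apart.

With 78% coverage, your band is confidently identified as yeast enolase, and you can go ahead with the practical. Freeze the prep in single-session aliquots, and if the students will be measuring activity, assay one beforehand to choose a suitable dilution.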